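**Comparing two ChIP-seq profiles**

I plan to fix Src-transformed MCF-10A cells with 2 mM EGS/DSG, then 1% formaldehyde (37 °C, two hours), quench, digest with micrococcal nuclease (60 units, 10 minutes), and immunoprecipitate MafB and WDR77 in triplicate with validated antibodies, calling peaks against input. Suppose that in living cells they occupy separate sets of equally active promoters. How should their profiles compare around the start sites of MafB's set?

Standard ChIP was worked out on lightly fixed chromatin, typically given about ten minutes of formaldehyde at room temperature. It relies on crosslinking being brief enough to capture proteins dwelling on DNA while missing most that merely pass by. It also needs chromatin that breaks into small, separate pieces, so that an antibody recovers only the DNA beside its target.

Your material is unlikely to have either property. Two hours is roughly twelve times the usual exposure, at a temperature that speeds the reaction, and it follows EGS/DSG, which has already linked neighbouring proteins. Soluble nuclear proteins will have ample opportunity to become attached to accessible, protein-rich chromatin, especially active promoters. WDR77 can therefore be fixed at MafB's promoters without having occupied them in life, and MafB at WDR77's. Validated antibodies will faithfully recover this trapped protein, and input will not remove the signal, because input measures DNA abundance rather than protein trapping.

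Digestion adds a second, probably smaller, problem. Heavily crosslinked chromatin resists micrococcal nuclease and dissolves poorly, favouring release from open regions, while cut fragments can remain tethered together. Input corrects some of the release bias, but both pull-downs will inherit the same pattern of protected fragments around start sites.

I would therefore expect the profiles to look misleadingly alike, with WDR77 enriched around MafB's start sites where it ought to be flat. MafB may still be stronger there, but the margin cannot be predicted, and overlap would not demonstrate co-occupancy. Cut formaldehyde to about ten minutes at room temperature, keep EGS/DSG only as long as WDR77 recovery requires, and retitrate the nuclease. Compare both fixations by ChIP-qPCR, including an irrelevant nuclear protein such as nuclear GFP, which reveals trapping that IgG can miss.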